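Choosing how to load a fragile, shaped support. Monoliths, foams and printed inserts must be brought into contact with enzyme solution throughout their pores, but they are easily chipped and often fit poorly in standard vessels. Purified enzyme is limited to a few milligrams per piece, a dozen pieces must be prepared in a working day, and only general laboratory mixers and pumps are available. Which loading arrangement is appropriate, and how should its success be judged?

Use slow end-over-end rotation, with each piece secured in its own close-fitting tube, so all twelve load together with little dead volume. Cushion each with silicone rings, prewet with buffer under gentle vacuum, and add just enough enzyme to cover it, typically 2 to 5 mL at 0.5 to 1 mg/mL. Rotate at 5 to 10 rpm for two to four hours.

Judge success in three ways:

- Measure protein and activity in the starting solution, supernatant and washes. Base yield on protein, checking for precipitate, because mixing with a support may inactivate unbound enzyme (lowering its U/mg) even when a support-free control is stable.
- Assay washed pieces for consistent activity that survives reuse. Effectiveness is their activity divided by (mg bound × starting U/mg).
- Split a spare and stain with Coomassie, alongside a blank, to check penetration.

If the core stays unloaded, as is likely with fine-pored monoliths, sleeve each piece in tubing and recirculate enzyme through it at about 0.5 mL/min.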